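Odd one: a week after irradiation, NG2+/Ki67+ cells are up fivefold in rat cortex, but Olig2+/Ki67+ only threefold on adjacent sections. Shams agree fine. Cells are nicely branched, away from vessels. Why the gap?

My best bet is that some of the extra NG2+/Ki67+ cells are microglia or macrophages, which can label for NG2 but lack Olig2. Microglia rarely divide at baseline but do so much more a week after irradiation, even without an overt lesion. That would explain why the shams agree. Branching and distance from vessels argue against pericytes, but most microglia stay branched while dividing.

Next is a detection difference. Reactive precursors upregulate NG2 and enlarge, so they're easier to score, and their processes can wrap a neighbor's Ki67+ nucleus and look double positive in a projection. Alternatively, you may be missing precursors with dim Olig2, particularly in mitosis, when the signal disperses from the chromatin. Scoring individual confocal planes about 0.5 µm apart, and requiring NG2 around the cell body, helps with both.

The gap could also be sampling noise, since double positive cells are sparse. Compare the two absolute densities within each rat before staining anything more, because small sham counts make fold changes unstable. An NG2 excess in nearly every irradiated animal is worth pursuing.

The quickest test is NG2, Olig2 and Ki67 together on the same sections from three irradiated rats and a couple of shams, with Iba1 in a fourth channel or replacing Olig2 on a second set. Don't substitute CD68, which misses many microglia. Use different host species and cross-adsorbed secondaries, and score about 100 NG2+/Ki67+ cells across the irradiated animals. If a second population explains the whole gap, roughly 40% should lack Olig2. If those are Iba1+, you have your answer. If nearly all have Olig2, the difference lies in the original staining or counting. If they have neither marker, check PDGFRα, which would identify precursors with low Olig2.

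For precursor proliferation, I'd report NG2+/Olig2+/Ki67+ cells, or fall back on PDGFRα/Ki67 if the antibody hosts clash. To correct your existing NG2 fold change, measure c, the fraction of NG2+/Ki67+ cells that are Iba1+, in each group and multiply by (1 − c_irradiated)/(1 − c_sham). Until then, threefold is the safer estimate. Include total precursor density too, since irradiation can deplete the population while the survivors divide more.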